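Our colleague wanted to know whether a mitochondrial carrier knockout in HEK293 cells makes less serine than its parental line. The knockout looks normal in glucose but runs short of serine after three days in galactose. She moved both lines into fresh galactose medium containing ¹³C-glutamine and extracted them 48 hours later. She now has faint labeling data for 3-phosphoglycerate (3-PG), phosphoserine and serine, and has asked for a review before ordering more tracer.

More glutamine tracer is unlikely to help. Little of its carbon reaches 3-PG even over days, so any downstream difference rests on a weak signal. Changing the medium also disturbs the cells, and fresh serum brings in unlabeled glutamine.

She should use a brief glucose pulse instead. The tracer does not have to be the sugar the cells grew on, and a block built up over days can outlast minutes of glucose exposure.

After 72 hours in unlabeled galactose, she should add a small volume of concentrated [U-¹³C₆]glucose directly to the existing medium, at the lowest dose that labels 3-PG well in a pilot. She should quench separate triplicate wells at 10 and 30 minutes. For each metabolite, the labeled fraction is M+3 divided by the sum of M+0 through M+3, after natural-abundance correction.

If 3-PG labels strongly and similarly in both lines, lower phosphoserine and serine labeling in the knockout points to a block downstream of 3-PG. This compares the routing of newly supplied glucose and does not give absolute flux on galactose.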